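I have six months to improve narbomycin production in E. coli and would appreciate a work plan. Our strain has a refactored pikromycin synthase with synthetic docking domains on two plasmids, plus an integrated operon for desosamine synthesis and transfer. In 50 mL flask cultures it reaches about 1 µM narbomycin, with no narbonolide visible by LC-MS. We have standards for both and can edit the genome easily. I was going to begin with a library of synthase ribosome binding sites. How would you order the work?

Hold the library until you know how much output the sugar pathway costs you. Adding it can shrink polyketide production to a few percent of its former level while everything that remains is glycosylated. Your missing narbonolide therefore leaves sugar supply an open question.

1. Build a matched strain without the operon and grow both side by side. Calibrate each compound with its own standard and check recovery from spiked broth, since desosamine changes ionization and partitioning. In molar units, calculate R = (narbomycin + residual narbonolide) / (control narbonolide). If R is far below one, sugar metabolism comes first. Its reciprocal indicates the approximate opportunity without predicting your gain.

2. Inactivate any of rmlC, wecDE and vioAB that your host carries. Their pathways consume TDP-4-keto-6-deoxy-D-glucose, which desosamine synthesis needs. Retain rmlA and rmlB to make it. This is the most valuable step and can be worth more than tenfold.

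3. Before assaying the mutants, arrange to cover about 0.5 to 30 µM, extending to 100 µM for combined changes. Inject your normal dilution together with further 1:10 and 1:100 dilutions.

4. Test a plasmid copy of the sugar operon in the deletion host, on top of the integrated copy. Do not count on easing expression burden, since lowering copy number with the competing pathways intact can cost titre.

5. Now tune an editing thioesterase and restore the native docking domains. Expect less than twofold from each, although all the changes together may reach several tens of times your starting titre.

At every stage, compare three biological replicates with the immediate parent, choose by absolute narbomycin titre and recompute R.

These magnitudes rest on one pathway in one host lineage, and why output drops without aglycone building up is unexplained. If your R is already near one, or your host lacks those competing genes, expect less and move to the synthase sooner.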